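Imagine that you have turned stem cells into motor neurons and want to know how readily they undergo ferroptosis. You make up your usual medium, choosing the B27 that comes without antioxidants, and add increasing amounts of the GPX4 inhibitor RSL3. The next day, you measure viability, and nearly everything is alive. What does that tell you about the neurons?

It tells you little until you read the whole recipe. Motor neuron medium often contains β-mercaptoethanol, which can hide RSL3 killing. You might dismiss it because it supplies cysteine and RSL3 acts further downstream, but a thiol can protect even there. So leave it out of both the treatment medium and the drug dilutions, and replace the old medium completely. Not every lab sees this effect, so check by treating sister wells with and without it, each against its own vehicle control. Judge sensitivity from the wells that lack it.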